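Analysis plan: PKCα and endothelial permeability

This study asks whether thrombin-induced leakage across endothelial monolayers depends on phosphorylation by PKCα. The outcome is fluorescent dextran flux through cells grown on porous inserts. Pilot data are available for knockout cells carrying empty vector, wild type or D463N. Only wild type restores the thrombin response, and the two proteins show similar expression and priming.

The primary comparison will include both D463H and D463N at matched abundance, with ATP affinities measured by titration. The pilot alone is inconclusive because D463N, though primed, binds ATP over 1,000-fold more weakly than wild type and may lack non-catalytic functions. Equally inactive D463H tends to mirror or exaggerate wild type. Since laboratories report mixed findings, we will verify each mutant's regulation in endothelium.

Rescue by either mutant will indicate that catalysis is dispensable here, subject to checking D463H for bypass at endogenous levels. We will favor a catalytic requirement only if both fail and one is regulated near normally.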